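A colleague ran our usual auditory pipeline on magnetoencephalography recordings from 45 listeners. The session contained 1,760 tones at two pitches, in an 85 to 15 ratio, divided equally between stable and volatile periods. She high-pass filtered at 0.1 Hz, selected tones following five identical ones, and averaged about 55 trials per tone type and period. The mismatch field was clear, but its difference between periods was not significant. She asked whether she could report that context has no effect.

That conclusion is premature, because the selection left too few trials for this question. A clear mismatch field shows only that a large effect is detectable. Its modulation is smaller and carries about twice the measurement error of the pooled mismatch. This arithmetic applies to magnetic sensors just as it does to electrodes, and gentle filtering leaves slow noise in both.

She should relabel both periods with a minimum of two identical predecessors, treating pitch changes as deviants and third tones of runs as standards. With preprocessing untouched, she can expect almost double the trials and a little over a quarter less measurement error. She should then recount the cells and retest the interaction around 200 ms.

Both estimates belong in the report with confidence intervals, and the new one must be marked as post hoc. Similar sizes with a wider original interval would point to inadequate power. This comparison matters because the rule's support comes from one EEG paradigm. She should also equate preceding run lengths between periods, and prespecify two as primary next time.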